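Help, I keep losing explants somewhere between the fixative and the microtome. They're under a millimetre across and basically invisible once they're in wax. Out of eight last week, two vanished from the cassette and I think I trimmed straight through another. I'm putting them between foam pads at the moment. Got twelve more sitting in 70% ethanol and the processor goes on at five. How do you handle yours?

Stain them with eosin and pre-embed them in agarose, which should take under an hour for twelve. Skip the foam, since pieces this small disappear into its pores.

Add a few drops of alcoholic eosin to their 70% ethanol and leave them for about five minutes, until clearly pink. Rinse briefly in PBS. Using a cut, pre-wetted pipette tip, move them into a mould, draw off the liquid and cover with 2% agarose cooled to about 50°C, or HistoGel. Keep pieces from the same group together on the bottom so they section in one plane. Chill for ten minutes, trim to about 5 mm across and 3 mm thick, and put a dot of tissue marking ink beside them in case the eosin fades.

Return them to 70% in cassettes and use a routine overnight schedule, because agarose can process poorly on a rapid biopsy run. If time gets tight, fold the stained explants in ethanol-wetted lens paper instead. They'll also keep perfectly well in ethanol until tomorrow.

Embed tissue side down and stop coarse trimming as soon as you touch agarose. Cut 5 µm ribbons, keep them all in order, and check an unstained section under the microscope every 25 to 50 µm so you know when you've reached tissue.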